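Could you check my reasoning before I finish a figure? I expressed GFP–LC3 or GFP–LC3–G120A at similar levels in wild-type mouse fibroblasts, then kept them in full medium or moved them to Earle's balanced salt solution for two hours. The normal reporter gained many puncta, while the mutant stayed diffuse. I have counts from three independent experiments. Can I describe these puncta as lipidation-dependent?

Yes, you can. A diffuse G120A signal can mislead when an unfamiliar stimulus recruits LC3, because endogenous lipidated LC3 may be taken up in preference to the mutant. That situation calls for testing both reporters in ATG5 knockouts. Your treatment, however, is ordinary starvation, for which the lipidation requirement is established, so you need no extra cell line. For each reporter, subtract mean puncta per cell in full medium from the starved value. Compare those differences across your three experiments, and present G120A as the usual negative control.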